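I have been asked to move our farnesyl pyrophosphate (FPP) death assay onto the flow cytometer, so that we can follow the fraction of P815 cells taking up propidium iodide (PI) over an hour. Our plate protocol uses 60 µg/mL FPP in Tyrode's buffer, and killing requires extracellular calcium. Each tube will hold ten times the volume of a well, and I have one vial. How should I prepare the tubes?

Simply scaling up would probably waste lipid, because FPP can precipitate in calcium-containing buffer. I will wash the cells free of calcium, suspend them in 0.9% NaCl with PI, and give them FPP alone for 10 minutes. Then I will add CaCl₂ to 2 mM, mix and start acquiring, staggering tubes to keep that delay equal. I expect to need roughly a third as much lipid or less, so I will titrate around 12 µg/mL. Since the buffers differ in other ways, I will also check both addition orders in saline.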